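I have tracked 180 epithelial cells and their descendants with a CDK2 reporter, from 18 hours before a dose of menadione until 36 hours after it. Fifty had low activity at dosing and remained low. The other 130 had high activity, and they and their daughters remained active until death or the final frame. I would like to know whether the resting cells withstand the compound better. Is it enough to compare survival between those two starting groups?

Yes, compare the two groups as planned. Starting labels mislead when stress moves cycling cells into quiescence, because those cells may survive well and narrow the apparent gap. Your active lineages all stayed active, so the labels describe them for the whole recording.

Draw a Kaplan–Meier curve for each group, ending a lineage when its last member dies, and report the survival difference at 36 hours with a confidence interval. Since dividing gives a lineage extra chances to survive, check the result by halving each cell's weight at division.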